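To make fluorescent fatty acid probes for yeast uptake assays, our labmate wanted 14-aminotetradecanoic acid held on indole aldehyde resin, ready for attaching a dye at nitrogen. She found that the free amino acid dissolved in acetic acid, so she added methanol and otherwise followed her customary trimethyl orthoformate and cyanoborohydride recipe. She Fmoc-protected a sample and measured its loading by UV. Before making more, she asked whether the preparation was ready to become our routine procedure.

I would change the water scavenger first. Orthoformate is a reasonable guess in acid, yet 3 Å molecular sieves should roughly triple her loading. For 150 mg of resin, she should use 5 g of sieves and 20 equivalents of amino acid in 12.5 mL of 3:2 acetic acid/methanol. After 18 hours of shaking at 37 °C, she should decant the resin from the sieves and then reduce, vented in a hood because of hydrogen and HCN. Support for this gain is limited, so she should repeat her assay on dry, dust-free resin.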